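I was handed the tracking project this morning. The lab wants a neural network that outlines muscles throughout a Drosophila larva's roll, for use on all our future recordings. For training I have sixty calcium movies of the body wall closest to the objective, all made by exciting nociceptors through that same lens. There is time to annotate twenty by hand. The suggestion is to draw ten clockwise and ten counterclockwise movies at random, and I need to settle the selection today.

I should select by visible phase and include every good relaxing movie. Because larvae roll toward the side where nociceptors are stimulated, our trigger probably filled about four fifths of the archive with muscles shortening into the C-bend. Balancing direction leaves that skew intact, so the network would seldom see muscles lengthening out of it. That fraction is only a rough guide, so I will label all sixty first and test accuracy separately for each phase. If relaxing examples run short, I will request rolls driven by the downstream Goro command neurons, which can supply both views.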